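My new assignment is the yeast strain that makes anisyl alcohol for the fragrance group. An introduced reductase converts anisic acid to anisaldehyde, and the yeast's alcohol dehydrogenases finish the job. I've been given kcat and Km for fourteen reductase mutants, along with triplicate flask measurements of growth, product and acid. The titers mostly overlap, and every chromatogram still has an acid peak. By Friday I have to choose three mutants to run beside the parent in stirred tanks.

The usual move is to read the acid peak as a bottleneck and pick the quickest enzymes, but that peak has two possible meanings. The reductase may be too slow, or it may be making surplus aldehyde that the yeast oxidizes back to acid. In the second case, more speed wastes energy and stresses the cells, perhaps visibly only at the higher flux of a tank.

So my three picks must cover both possibilities. I'll use the flasks only to reject mutants with poor growth or titers clearly below the parent's replicate range. For the rest, I'll work out v = kcat × S/(Km + S) over a plausible span of substrate concentrations S, divide by the parent's rate, and look at kcat/Km alongside. One tank goes to the slowest survivor, however large its acid peak. Another goes to the highest flask producer, and the third covers the widest untested stretch of activity.

Time courses of biomass, acid and alcohol, ideally with aldehyde, should show which direction helps. Healthier growth and fuller conversion at low activity would suggest overload, which I can check with a weaker promoter. The case for slower enzymes is slim, so I'll want replicates and a fed-batch run before trusting a win.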